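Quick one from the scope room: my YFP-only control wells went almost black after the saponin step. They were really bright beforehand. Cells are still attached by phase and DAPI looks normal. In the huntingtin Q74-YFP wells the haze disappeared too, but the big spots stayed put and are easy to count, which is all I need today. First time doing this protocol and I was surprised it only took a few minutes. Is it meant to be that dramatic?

Yes, it's meant to be that dramatic, and it sounds as though it worked. Saponin opens pores in the plasma membrane, and free YFP is small enough to diffuse out within minutes. The haze in your Q74 wells was the soluble huntingtin, which leaves the same way, while the large inclusions stay behind. Dark YFP-only wells with attached cells and normal nuclei are just what you want from that control.

Go ahead and count. Set the exposure on a Q74 well, keep it and your spot threshold constant, and divide by DAPI nuclei. If the cells aren't fixed yet and imaging will take a while, 4% paraformaldehyde for 10 to 15 minutes will keep them from lifting.

Since transfected cells without inclusions are now dark too, take a quick picture before adding saponin on any future run where you want the percentage of transfected cells with inclusions.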